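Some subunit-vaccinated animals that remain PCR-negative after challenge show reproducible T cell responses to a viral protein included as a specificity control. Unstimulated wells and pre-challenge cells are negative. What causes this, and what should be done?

The likeliest cause is priming by the challenge virus, often through a brief or local infection that PCR sampling missed, since T cell memory can outlast detectable virus. Provided the protein is absent from the vaccine, the response suggests these animals controlled infection, so avoid claiming sterilizing immunity yet.

I'd work through the possibilities in this order:

1. Look for contained infection. Test paired sera for antibodies to nonvaccine antigens, and T cells, including lymph node cells if available, against a nonstructural protein absent from the inoculum. Responses to the latter support viral gene expression, even if serology is negative. Run PCR on early stored samples, entry-site tissue and draining nodes. If you have fixed tissue, stain it for a nonvaccine protein alongside infected and unchallenged controls.

2. Consider priming by the inoculum itself. This is most plausible with an abundant virion protein and large or repeated doses. Responses confined to structural proteins would fit, and animals given matched inactivated inoculum are the best test.

3. Exclude a reagent effect. Challenge can prime responses to cell or serum components that also contaminate a recombinant antigen. Retest with synthetic peptides and a mock antigen preparation, running pre-challenge and post-challenge cells together, plus cells from vaccinated, unchallenged animals if available.

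The peptide retest and serology are quickest because they use banked material. If the response holds, report these animals separately from both overtly infected and wholly negative ones, as protected from overt infection with immunological evidence of exposure. Evidence of viral gene expression makes controlled or cleared infection probable, but doesn't show ongoing replication. Keep this protein as an exposure marker, and use an irrelevant peptide pool as your specificity control.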